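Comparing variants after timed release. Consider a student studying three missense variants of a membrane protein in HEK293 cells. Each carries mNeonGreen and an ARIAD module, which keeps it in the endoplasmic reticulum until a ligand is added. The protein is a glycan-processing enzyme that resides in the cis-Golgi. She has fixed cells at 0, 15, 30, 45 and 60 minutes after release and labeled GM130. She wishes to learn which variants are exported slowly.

An organelle marker can report transport only if the cargo builds up in that organelle. Some cargo fails this requirement. GluN1/GluN2A receptors, for example, can travel to the plasma membrane with no measurable gain in GM130 overlap, and are then better compared by surface labeling. The student's enzyme, however, has the cis-Golgi as its destination. Exported molecules collect in the region she has labeled, making standard colocalization the right analysis.

She should threshold the GM130 image to define the Golgi, subtract background from the green channel, and compute for every cell:

Enrichment = mean intensity inside the Golgi mask / mean intensity elsewhere in the cell.

Plotting enrichment against time, across independent transfections, gives an arrival curve for each variant. A delayed or shallower rise than wild type is consistent with impaired export, particularly when fluorescence persists in the endoplasmic reticulum.

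Observations of Golgi accumulation, including the receptor exception, are not uniform across laboratories. Anyone using the assay should confirm that wild-type enrichment increases after release before interpreting variants.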